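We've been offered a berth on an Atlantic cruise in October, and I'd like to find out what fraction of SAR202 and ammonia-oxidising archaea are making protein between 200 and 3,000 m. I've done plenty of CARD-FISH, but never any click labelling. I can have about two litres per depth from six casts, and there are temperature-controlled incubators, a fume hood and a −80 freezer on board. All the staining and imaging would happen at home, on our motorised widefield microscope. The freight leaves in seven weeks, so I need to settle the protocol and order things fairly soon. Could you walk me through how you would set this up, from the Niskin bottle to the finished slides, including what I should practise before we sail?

I'd incubate with HPG, freeze filters aboard, and click at home before any agarose embedding, since embedding first raises background and hides faint deep cells.

1. Order HPG, picolyl azide dye (standard azide misses many faint cells), copper sulfate, THPTA, sodium ascorbate, aminoguanidine, gelatine, probes and a spectrally separate tyramide now.
2. Rehearse everything on a labelled culture, then the deepest seawater available. Compare 20 nM, 200 nM and 1 µM HPG, and check that cells and signal survive CARD-FISH and transfer.
3. Split each depth into three 500 ml live bottles and one control, fixed 30 minutes before HPG addition. Keep them cold.
4. Unless your pilot says otherwise, use 200 nM for 12 hours, or 24 below 1,000 m, dark at in situ temperature. Devote one cast to a time course.
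5. Fix in 2% formaldehyde overnight at 4 °C. Collect each bottle on two 25 mm, 0.2 µm polycarbonate filters (less water per filter at 200 m), rinse, dry and freeze.
6. Click unembedded sections for 30 minutes in darkness, in PBS with 100 µM copper, 500 µM THPTA, 5 µM dye, and 5 mM each of aminoguanidine and fresh ascorbate. Wash three times in ultrapure water and dry.
7. Embed in 0.1% low-melting agarose and permeabilise, using lysozyme for SAR202 and your usual archaeal treatment on separate sections. Hybridise and amplify.
8. To escape membrane background, dry sections face down on slides thinly coated with 3% gelatine, peel them off and add DAPI.
9. Score at least 200 target cells per bottle at fixed exposure against the control's 99th percentile.

Report the fractions as detectably active at surface pressure, since ammonia oxidisers may grow while taking up little HPG, and your deepest samples may still be undercounted.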